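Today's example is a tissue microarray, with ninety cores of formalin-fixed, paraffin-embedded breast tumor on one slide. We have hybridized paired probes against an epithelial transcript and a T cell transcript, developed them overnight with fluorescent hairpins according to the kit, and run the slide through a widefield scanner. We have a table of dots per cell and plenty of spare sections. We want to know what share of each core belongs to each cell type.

Notice that those hairpins sat on paraffin sections all night at the kit's 60 nM. In this reaction, split-initiator HCR, that can yield dots where there is no target, probably because spare hairpins stick or polymerize unprompted. Your scanner records them, and negative cells become positive. You could stop the reaction early, but real dots would fade into the autofluorescence. So keep the night, and try a tenth of the hairpin, 6 nM each.

How much do you pipette? Multiply final concentration by final volume and divide by stock concentration. From 3 µM stocks, that is 1 µL of each of our four hairpins in 496 µL of amplification buffer, enough for five slides.

Before mixing, heat the hairpins separately at 95 °C for 90 seconds and give them 30 minutes to cool in the dark at room temperature, while your probed sections equilibrate in buffer. Then mix, add 100 µL per slide, coverslip, and leave for 12 to 16 hours, still dark and at room temperature. Wash for 5, 15, 15 and 5 minutes in 5× SSC with 0.1% Tween 20. Stain nuclei, quench autofluorescence and mount.

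Now, the case for 6 nM comes from one laboratory, and the size of the benefit is unmeasured. So run neighboring sections at 6, 20 and 60 nM, with and without probes, and take the lowest concentration that still finds known positive cells. Leave hairpins off another section to see what glows by itself.

When you scan, add a dye-free channel and discard cells that shine in it. Count dots inside expanded nuclear outlines, put each cutoff at the upper tail of that marker's counts, and inspect the images. Do your T cells look like lymphocytes, and do they rarely carry the epithelial marker? Then you can report cell fractions, though these dots are not validated molecule counts.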